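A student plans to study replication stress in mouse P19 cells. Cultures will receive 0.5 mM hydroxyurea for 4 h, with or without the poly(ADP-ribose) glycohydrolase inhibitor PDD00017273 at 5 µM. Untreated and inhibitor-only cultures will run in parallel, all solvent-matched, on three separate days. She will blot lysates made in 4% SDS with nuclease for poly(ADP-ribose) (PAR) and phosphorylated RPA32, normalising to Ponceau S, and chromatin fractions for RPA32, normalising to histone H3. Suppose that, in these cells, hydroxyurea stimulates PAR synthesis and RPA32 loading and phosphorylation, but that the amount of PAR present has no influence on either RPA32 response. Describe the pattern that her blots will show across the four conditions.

These assays are mostly established in human tumour lines, and they rely on plenty of replicating cells, working checkpoint kinases and reagents that recognise their targets. P19 cells cycle rapidly with a large S-phase fraction, and the PARG catalytic domain and the commonly probed RPA32 phosphosites are well conserved in mouse. With a mouse-reactive RPA32 antibody, the method should transfer. Lysis in 4% SDS also stops PAR synthesis and breakdown promptly.

I did consider whether 5 µM inhibitor could change RPA32 through another target. It would have to appreciably disturb fork progression or checkpoint kinases within four hours. This is a selective compound at an ordinary cellular dose, so that is unlikely, and her inhibitor-only lane would reveal any stress it caused by itself. Effects arising through accumulated PAR are excluded by your supposition.

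She should therefore see little PAR in untreated cells and a modest increase with hydroxyurea alone, possibly faint because PARG removes the polymer quickly. Inhibitor alone should give a clear high-molecular-weight smear, since normal S phase generates PAR continuously, and the combination should give the strongest smear. The order of the two single treatments isn't fixed, although inhibitor alone will probably be higher. Phosphorylated RPA32 and chromatin-bound RPA32 will be at baseline in both untreated and inhibitor-only cultures, with some chromatin RPA32 from normal replication. Both will rise with hydroxyurea, to the same extent with or without inhibitor, while Ponceau S and H3 stay even.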